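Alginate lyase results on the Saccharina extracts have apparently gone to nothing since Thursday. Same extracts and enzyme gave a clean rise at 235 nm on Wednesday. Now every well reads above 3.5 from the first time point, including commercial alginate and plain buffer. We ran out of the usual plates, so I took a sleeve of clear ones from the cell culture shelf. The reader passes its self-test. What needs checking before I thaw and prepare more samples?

It's almost certainly the plates. Cell culture plates are polystyrene, which looks clear but absorbs very strongly at 235 nm. That explains why even plain buffer is off scale from the first reading, and the reader's self-test wouldn't catch it. Nothing here suggests that your enzyme or extracts have gone bad.

To confirm, read an empty plate from the new sleeve at 235 nm, then read the carrier with no plate. A very high reading with the plate and roughly zero without it settles the matter. If the empty plate unexpectedly reads low, check that the wavelength and method match Wednesday's, then compare water with your buffer in case a new batch contains something that absorbs UV.

Borrow or order UV-transparent plates, such as Greiner UV-Star or Corning UV plates, and check that the specification covers 235 nm. A quartz plate or cuvette also works, whereas ordinary disposable cuvettes won't. Remove any lid or sealing film that isn't UV-transparent before reading. Before thawing more extract, run buffer, enzyme alone, and commercial alginate with and without enzyme under Wednesday's conditions. You should see low blanks and the familiar rise. Keep the starting absorbance of extracts below about 1, since brown algal phenolics also absorb here.

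The readings since Thursday can't be rescued by blank subtraction, because almost no light reached the detector. The reactions themselves probably worked, though. If you still have those plates and they haven't dried out or grown anything, transfer the contents to a UV plate or quartz cuvette and read them against matching no-enzyme controls. That gives a provisional endpoint, although the rates are lost.

If UV plates will take a while and you have no cuvette instrument, run the digests in tubes and measure reducing ends with PAHBAH at 410 nm, where polystyrene is fine. Include an undigested blank for each extract and a digested alginate standard series.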